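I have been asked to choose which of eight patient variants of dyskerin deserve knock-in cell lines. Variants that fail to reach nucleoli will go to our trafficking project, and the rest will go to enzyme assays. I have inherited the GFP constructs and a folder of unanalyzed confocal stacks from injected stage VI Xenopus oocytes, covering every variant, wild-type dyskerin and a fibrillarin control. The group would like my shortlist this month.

The natural first move is to measure every stack and send anything without nucleolar enrichment to the trafficking project. But I expect that rule to send the wild type too. Tagged dyskerin enters the oocyte nucleus without visibly collecting in nucleoli. Those nucleoli were finished before the mRNA arrived, and their dyskerin probably stays put, leaving few vacancies. Bright fibrillarin would not reassure me, since even dyskerin's partners Gar1 and Nhp2 get in. We could spend months making lines for defects that do not exist.

I will open the wild-type stacks first. If nucleolar divided by nucleoplasmic signal, after background subtraction, is around one or lower, this folder cannot rank nucleolar targeting.

Meanwhile, I will arrange a fertilization, because dyskerin does accumulate in embryos. I will try 100–500 pg of wild-type mRNA at the one-cell stage, image about a day later once gastrulation is over, and settle on the lowest dose I can see clearly. When wild-type enrichment is convincing, I will run the variants at that dose and build the shortlist from their ratios.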